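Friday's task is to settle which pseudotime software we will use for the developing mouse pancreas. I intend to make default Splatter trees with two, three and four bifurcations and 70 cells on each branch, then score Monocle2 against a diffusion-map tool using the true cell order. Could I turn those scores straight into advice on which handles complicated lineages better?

A quick verdict could present a lead peculiar to Splatter as general superiority. Its embedded branches often pass near earlier segments, and more such short-circuits mean worse Monocle2 pseudotime, while diffusion maps stay accurate. Sparse PROSSTT trees can flip that ranking. I cannot simply blame the simulation, since weak divergence, noise and embedding all remain candidate causes. I will repeat the same bifurcation counts and 70 cells per branch in PROSSTT, show accuracy for each count, and back a tool for the pancreas if it leads on both.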